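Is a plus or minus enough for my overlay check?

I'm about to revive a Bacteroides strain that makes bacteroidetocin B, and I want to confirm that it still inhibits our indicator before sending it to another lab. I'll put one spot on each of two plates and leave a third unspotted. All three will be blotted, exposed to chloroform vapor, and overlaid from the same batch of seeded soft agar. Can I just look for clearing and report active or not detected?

Yes, your design answers that question.

The time to be careful with this strain is when it shares a plate. Once their cells have been blotted off, producers of bacteroidetocin A or B often inhibit in streaks and patches, some well away from the original growth. Giving the credit to the closest spot can then pick out an inactive neighbor, which is why such clearing calls for retesting each candidate by itself.

You have just one test strain, though, and your unspotted plate goes through the same handling. There is no neighbor to confuse it with, and the third plate shows whether the procedure itself leaves holes. You don't need another round of testing.

Look over the whole lawn and count clearing of any shape, since a yes-or-no result doesn't require a round halo. As with any assay, repeat it if the control lawn is defective. With an even control lawn, write "not detected" if both spotted plates grow over completely, and if they show clearing, write "active" and send the strain.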